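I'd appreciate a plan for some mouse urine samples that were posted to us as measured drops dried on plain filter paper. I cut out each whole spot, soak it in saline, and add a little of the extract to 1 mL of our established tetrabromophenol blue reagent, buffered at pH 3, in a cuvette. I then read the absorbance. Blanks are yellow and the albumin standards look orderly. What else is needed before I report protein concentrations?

Dye colour reflects both protein binding and the pH where the reaction takes place. If tetrabromophenol blue and its buffer are dried on paper and the colour develops there, the usual pH can prove too acidic, and starting near pH 4 often improves the slope. Your paper only transports the urine. The colour forms in a cuvette of buffered liquid, so keep your established pH 3 reagent.

Run a blank and at least five standards in triplicate, using the same sample volume and reading time as for the extracts. Fit blank-corrected absorbance against concentration over the linear range. Multiply each extract's concentration by the extraction volume divided by the original drop volume.

Include an extract of unused paper to check background. Also dry urine with and without a known albumin addition, process both normally, and divide the measured difference by the amount added to check recovery. Dilute and repeat extracts above the range. Report results as albumin equivalents, because the dye responds unequally to different urinary proteins.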